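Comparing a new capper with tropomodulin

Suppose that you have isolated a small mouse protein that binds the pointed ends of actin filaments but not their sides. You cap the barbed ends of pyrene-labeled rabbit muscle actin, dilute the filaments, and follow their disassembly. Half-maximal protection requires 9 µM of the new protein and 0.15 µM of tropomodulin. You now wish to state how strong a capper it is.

A midpoint for subunit loss need not equal the midpoint for subunit addition. The two happen to agree for tropomodulin, but another capper may inhibit growth at concentrations a hundred to a few hundred times lower. That is enough to erase or reverse a sixtyfold disadvantage, so 9 µM should not be read as an affinity.

Measure growth directly for both proteins. Prepare a dilution series extending from micromolar down to low nanomolar, and incubate each sample with 0.8 µM F-actin carrying 8 nM capping protein. Supply 2 µM actin monomers (8% pyrene-labeled) in polymerization buffer. Express each initial slope as a fraction r of the uninhibited slope, and fit r = 1 − A·c/(K + c), where c is capper concentration and A is the greatest fractional inhibition. If every dose inhibits fully, dilute further.

Quote K as an apparent dissociation constant, alongside 9 µM as the half-maximal inhibitory concentration for depolymerization. Only direct binding measurements can establish true affinity. Because the evidence for this divergence is confined to one protein family in vitro, each newcomer needs both measurements.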